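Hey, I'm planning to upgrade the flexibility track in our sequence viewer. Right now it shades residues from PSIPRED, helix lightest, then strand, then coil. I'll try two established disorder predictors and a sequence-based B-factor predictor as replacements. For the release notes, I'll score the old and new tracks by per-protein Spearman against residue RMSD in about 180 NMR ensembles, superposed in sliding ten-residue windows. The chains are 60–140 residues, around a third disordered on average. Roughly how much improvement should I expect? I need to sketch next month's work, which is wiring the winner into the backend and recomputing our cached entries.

My first instinct is that dedicated predictors should beat three shades of secondary structure. They give continuous values, whereas ties limit PSIPRED's Spearman. But three reasonably populated levels can still support a high correlation, so that handicap is modest. With a third of residues disordered there is variation to predict, and 180 proteins should reveal a useful difference.

What survives your superposition, though? Fitting each ten-residue window removes the movement of that segment relative to the rest of the chain, leaving only variation in its local shape. A helix scores as rigid even if it swings around on a floppy linker. Strands generally vary somewhat more, and loops and tails most, partly because they have fewer NMR restraints. That is the very order your current track uses. PSIPRED will also call most disordered stretches coil, so it already captures much of that contrast.

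Disorder predictors should gain by separating floppy tails from ordered loops. However, their smooth profiles tend to blur the alternation of helix, strand and turn within the folded two thirds, which supplies many of your ranks. Scoring per protein also discards any skill at telling mostly disordered chains from folded ones. A B-factor predictor may resolve loops better, but it learns from crystals, where the most disordered residues are missing and packing affects the values.

I'd therefore budget for roughly no improvement, and it would not surprise me if PSIPRED beat some or all of the replacements. A gain of a few hundredths in Spearman is plausible, but that figure is a judgment, and I'm surer of the strong baseline than of the final ranking. Run the paired comparison first, and schedule the backend work and cache recomputation only if a candidate clearly beats the existing track.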